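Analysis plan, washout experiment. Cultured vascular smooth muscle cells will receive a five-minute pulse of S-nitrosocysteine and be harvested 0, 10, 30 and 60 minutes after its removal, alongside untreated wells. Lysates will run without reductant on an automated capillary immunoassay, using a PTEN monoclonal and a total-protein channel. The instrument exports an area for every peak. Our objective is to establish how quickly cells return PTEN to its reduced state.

The endpoint will be percent loss, 100 × (1 − R_time/R_untreated), where R is reduced peak area divided by total protein. Oxidized/(oxidized + reduced) could falsely suggest early recovery, since this oxidant can leave PTEN barely detectable by a monoclonal. Summed PTEN peaks will therefore never serve as the denominator.

Because this behavior is unverified for our assay, portions of every lysate will receive vehicle, 20 mM DTT or 20 mM ascorbate. Signal restored by DTT will indicate reversible oxidation. No restoration by ascorbate, verified on a known S-nitrosothiol, will support a disulfide.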